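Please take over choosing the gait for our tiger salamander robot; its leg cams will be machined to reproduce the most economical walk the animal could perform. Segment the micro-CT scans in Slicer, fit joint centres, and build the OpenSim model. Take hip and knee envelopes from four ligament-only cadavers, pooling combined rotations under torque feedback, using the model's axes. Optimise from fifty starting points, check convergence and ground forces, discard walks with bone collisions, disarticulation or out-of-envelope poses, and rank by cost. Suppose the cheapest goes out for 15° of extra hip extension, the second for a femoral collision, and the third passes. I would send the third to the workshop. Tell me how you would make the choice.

The third walk wins only if both cheaper walks are really beyond the animal, so the rejections deserve the closest attention. Fifty starts and convergence checks reasonably address poor optimisation. Shared axes prevent a coordinate mismatch, and pooling combined rotations captures poses that single-axis tests would miss.

Micro-CT shows the thick cartilage at salamander joints poorly, which could distort joint centres and spacing. With the bones held at their scanned spacing, however, omitting cartilage generally leaves extra clearance. A collision between the bones themselves is therefore a reasonably credible ground for rejecting the second walk.

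The hip envelope is less secure. Stripping muscle removes restraints, so it is tempting to treat a ligament-only joint as an outer limit on living motion. But stripping also exposes a tiny capsule to drying and stiffening, and removes the muscle forces that seat and slide the femoral head. Torque feedback protects the specimen, yet it also sets the boundary, since a compliant, cartilaginous hip may keep rotating beyond the chosen torque. A walking animal, loading that joint with muscle and body weight, could reach poses that the rig never records. Four cadavers prepared alike would share this bias. An excess of 15° is substantial, but it is not clearly beyond such effects, and it is the only stated objection to the cheapest walk.

I would make one check before machining, which is to record live tiger salamanders walking, ideally by biplanar X-ray, and compare their hip poses with the envelope in the model's axes. If they stay inside it, send the third walk. If they exceed it, widen the envelope to include the observed poses and rerank, choosing the first if it then passes. I am unsure that the winner will change, but the risk of a false rejection justifies delaying the cams.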